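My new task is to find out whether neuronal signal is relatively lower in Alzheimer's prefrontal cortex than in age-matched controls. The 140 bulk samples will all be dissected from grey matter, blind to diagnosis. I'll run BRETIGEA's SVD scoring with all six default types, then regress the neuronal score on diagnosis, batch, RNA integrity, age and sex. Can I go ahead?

Uneven white matter content would be the first objection, but the blinded grey matter dissection addresses it.

I am accepting a whole panel unexamined, though, and a summary gets calculated even when its ingredients hardly covary. That will probably happen here with oligodendrocyte progenitors, whose markers correlate at about 0.1 in aged cortex and give unstable estimates. If I were using all six scores as covariates, I'd expect to drop that one.

To affect my answer, it needs a route into the regression. SVD scores are computed separately from each type's own markers and aren't forced to sum to one. My model uses only the neuronal score, whose markers agree well, at around 0.7. The progenitor column will simply sit unused, so I'll run the defaults and fit the regression as planned.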